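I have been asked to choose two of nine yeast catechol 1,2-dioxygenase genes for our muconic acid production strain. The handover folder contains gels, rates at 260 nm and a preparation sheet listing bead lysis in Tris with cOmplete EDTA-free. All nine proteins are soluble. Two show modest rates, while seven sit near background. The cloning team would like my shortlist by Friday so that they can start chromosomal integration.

I must remeasure these in fresh, unfrozen lysate without the protease inhibitor before ranking anything. That cocktail can nearly silence a yeast catechol dioxygenase, so this ranking might reflect tolerance of an additive our production cells will never meet. The evidence covers only one enzyme, so I will split fresh pellets, lyse with and without cocktail, and assay immediately. I will also add it back at the original dose and exposure time. If activity appears without it and falls on addition, I will discard the old ranking and choose from the inhibitor-free rates.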